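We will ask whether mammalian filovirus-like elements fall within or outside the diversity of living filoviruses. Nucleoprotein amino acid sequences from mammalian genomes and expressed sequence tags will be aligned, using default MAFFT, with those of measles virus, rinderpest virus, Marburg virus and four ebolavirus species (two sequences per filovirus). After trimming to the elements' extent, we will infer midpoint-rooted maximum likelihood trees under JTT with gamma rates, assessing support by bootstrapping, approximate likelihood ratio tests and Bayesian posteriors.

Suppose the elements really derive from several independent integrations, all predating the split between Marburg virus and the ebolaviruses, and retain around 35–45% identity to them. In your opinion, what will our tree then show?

Your elements and the living viruses differ in how they have evolved: after integration, the elements changed at slow mammalian rates, while the viruses continued as RNA viruses. Midpoint rooting assumes roughly comparable rates, and this difference won't cancel. With only filoviruses and elements in the tree, it could put the root in the wrong place.

Your morbilliviruses largely protect against that. Identities of 35 to 45% correspond to roughly 1 to 2 substitutions per site after correction, whereas measles and rinderpest nucleoproteins are barely alignable with filovirus ones and probably lie 3 or more away. The longest path should therefore end at a morbillivirus, with its midpoint on their long stem. To move the root inside the filovirus-like group, one member would have to be farther from that group's ancestor than the morbilliviruses are, which is unlikely at these identities.

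That same distance raises the possibility of misalignment and long-branch attraction, making the stem's attachment point uncertain. To change your answer, though, it would have to attach within the living filoviruses, for example on the Marburg branch. Marburg virus and the ebolaviruses share roughly half or more of their residues in the conserved part of nucleoprotein, so they are closer to each other than to the elements, and neither offers an exceptionally long branch. Attraction to a divergent element is more likely, and that would rearrange the elements while leaving them outside.

I expect your tree to give the correct broad result: a root separating the morbilliviruses from everything else, a supported clade of Marburg virus plus the ebolaviruses, and the mammalian elements outside that clade as its relatives. Their deeper branching may be weakly supported, especially by bootstrapping. Independent integrations may also cluster together because their source viruses are unsampled, so use flanking sequences to count insertion events.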